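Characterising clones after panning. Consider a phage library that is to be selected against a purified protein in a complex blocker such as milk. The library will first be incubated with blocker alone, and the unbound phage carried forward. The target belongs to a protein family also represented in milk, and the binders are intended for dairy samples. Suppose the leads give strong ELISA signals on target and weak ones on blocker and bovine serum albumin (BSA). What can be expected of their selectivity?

These readings leave selectivity open. Depletion removes only some binders, and only those that recognise the forms presented. A survivor can bind the purified family member about as tightly as the target, while another from the same selection clearly prefers the target. This is known for milk-panned lysozyme binders on the oligomer-prone L35Ae 10X scaffold, tested against immobilised, calcium-depleted α-lactalbumin. Why they survive is unknown. In other systems, treat it as a risk to measure, however low the background.

Identify the target's closest relative in the blocker and samples, and obtain it in the form the binder will meet. Measure every lead against target, relative and BSA side by side. For micromolar binders, flow 0.078–10 µM over each immobilised protein by surface plasmon resonance. Include the unselected scaffold at up to 10 µM to detect inherited binding. Divide the dissociation constant for the relative by that for the target; a ratio near one means no discrimination.

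Where selectivity is essential, confirm it by competition with the soluble, native relative. Keep only clones that discriminate well enough for the intended samples.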